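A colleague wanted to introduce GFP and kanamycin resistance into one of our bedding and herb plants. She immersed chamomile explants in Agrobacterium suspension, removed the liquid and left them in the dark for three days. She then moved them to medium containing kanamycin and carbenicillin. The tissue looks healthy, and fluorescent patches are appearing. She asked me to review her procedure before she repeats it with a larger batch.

I checked whether the co-culture was long enough. That is a real concern with Impatiens walleriana multiple bud clusters, which give little or no expression after the customary two or three days. They need six or seven days, on nearly dry filter paper to restrain the bacteria. Her explants are chamomile, however, and about three days suits that plant. Extending it would risk overgrowth with no expected gain. She should repeat the procedure as written, continue selection, and confirm integration in the rooted plants as usual.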